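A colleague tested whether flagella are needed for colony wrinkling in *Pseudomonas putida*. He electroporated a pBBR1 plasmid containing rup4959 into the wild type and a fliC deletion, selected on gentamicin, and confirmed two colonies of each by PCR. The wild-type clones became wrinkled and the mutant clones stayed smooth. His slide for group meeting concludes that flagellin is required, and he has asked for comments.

The conclusion is premature, because nothing shows that the mutant received a functional cyclase. His PCR detects only a short stretch of DNA, and selection demands only the resistance gene. Both can survive a rearrangement, which has been reported for rup4959 pBBR1 plasmids delivered by electroporation but not by conjugation. That is one group's qualitative finding, so he should look directly by digesting plasmid from the smooth clones next to his stock.

He should also cure those clones by growing them without gentamicin, confirm that sensitive isolates yield no plasmid, and bring the construct back by triparental mating. This means an overnight filter mating at 30°C with an *E. coli* donor and a pRK600 helper, followed by plating on gentamicin at 50–100 µg/mL and nitrofurantoin at 100 µg/mL. Wild-type and empty-vector crosses provide the controls.

Two colonies can easily miss a mixed outcome. He needs at least 50 streaked exconjugants per strain, viewed under a stereomicroscope after 48 hours at 30°C. The slide can stand if the plasmid is intact, smoothness recurs, and restoring fliC brings the wrinkles back.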